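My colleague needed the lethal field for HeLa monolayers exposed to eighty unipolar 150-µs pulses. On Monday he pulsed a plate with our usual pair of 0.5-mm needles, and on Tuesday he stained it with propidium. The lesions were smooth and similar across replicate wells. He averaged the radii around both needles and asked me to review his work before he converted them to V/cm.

I recommend repeating the plate, because replicates can agree while sharing the same biases.

With pulses of about 100 µs or longer, a killing train can wrap a narrow cathode in insulating bubbles. The field then changes by an unknown amount at both needles, so simply discarding the cathode radii will not rescue these data. He should fit a 1.2-mm cathode, keeping the 0.5-mm anode 2.2 mm away, center to center.

Waiting until Tuesday also gave dead cells time to detach and survivors time to fill in. That can leave a smooth but smaller lesion and exaggerate the lethal field. He should stain 2–4 hours after pulsing.

He should then measure only from the anode center to the border, perpendicular to the line through both electrodes. A 1-V simulation of his setup, read there 5 µm above the plastic and multiplied by his voltage, gives the threshold.

These fixes have a mixed record elsewhere. I would have him inspect the cathode during his strongest train, stain spare wells at several times through 24 hours, and reproduce the threshold at another voltage.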